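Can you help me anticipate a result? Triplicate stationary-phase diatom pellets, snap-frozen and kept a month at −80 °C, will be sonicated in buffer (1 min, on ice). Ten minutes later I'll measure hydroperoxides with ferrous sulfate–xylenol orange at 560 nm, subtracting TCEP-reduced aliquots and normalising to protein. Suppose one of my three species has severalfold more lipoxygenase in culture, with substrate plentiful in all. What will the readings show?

Breaking diatoms open brings lipoxygenase together with fatty acids released from their membranes, so hydroperoxides accumulate during your ten-minute wait. These oxidise ferrous iron to ferric iron, which binds xylenol orange and absorbs at 560 nm. TCEP reduces hydroperoxides to alcohols, so subtracting that aliquot removes the background from pigments and pre-existing iron.

Because the signal is largely made after sonication, the enzyme has to survive storage. A month at −80 °C as snap-frozen pellets, followed by brief sonication on ice, is gentle handling. Erasing a severalfold difference would require one species to lose most of its activity while the others kept theirs, which is unlikely.

With substrate plentiful, the lipoxygenase-rich species should therefore give clearly the largest TCEP-sensitive absorbance and the most hydroperoxide per milligram of protein across the triplicates. The gap may well be severalfold, although it needn't match the enzyme ratio exactly, since you are measuring net accumulation at one time point.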